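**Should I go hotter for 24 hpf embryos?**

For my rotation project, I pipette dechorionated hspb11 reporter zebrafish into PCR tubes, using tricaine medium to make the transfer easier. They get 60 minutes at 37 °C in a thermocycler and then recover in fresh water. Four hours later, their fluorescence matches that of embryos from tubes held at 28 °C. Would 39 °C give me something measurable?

**Best answer**

Turning up the temperature is the usual fix, but it assumes that heat acts directly on this reporter. At 37 °C, the trigger is apparently extra muscle activity, which your tricaine blocks. Keep your program, fill the tubes with anesthetic-free medium, and sedate only when imaging 4–5 hours afterward. To check, run both 28 and 37 °C with and without the drug, using 20–30 embryos per condition. The heated-to-control ratio of mean fluorescence should rise only without it. Whether stronger heat bypasses the need for movement is unknown.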